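At 334 nm, the absorbance of S-nitrosoglutathione mixed with cysteine and enough selenite falls for several minutes, then rebounds. The compound is essentially gone, but secondary products now absorb at its wavelength, so a late reading understates breakdown.

Background can also shrink. When tissue matrix is crosslinked with peroxidase and peroxide, its native glow fades, possibly through oxidation, concealing the fluorescence of new crosslinks. In each assay, something else in the sample is changing within the channel being read.

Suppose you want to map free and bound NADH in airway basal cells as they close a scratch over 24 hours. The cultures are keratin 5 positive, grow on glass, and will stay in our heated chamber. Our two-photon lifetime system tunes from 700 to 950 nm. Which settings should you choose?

Your specimen will also remodel during measurement, so any second emitter could distort the trend. We would suspect keratin, which in skin cells mimics bound NADH with a lifetime near 1.5 ns. Accumulating like those products, it would suggest increased binding. Declining like the matrix glow, it could conceal an increase. Unlike the chemists, you cannot simply leave out the target to make a blank.

Start at 720–750 nm and collect at 450–470 nm, since keratin intrudes much more from about 780 nm. Check by stepping from 725 to 810 nm with your cells and fibroblasts, and stay below any rise toward 1.5 ns peculiar to yours. However well two exponentials fit, compare keratin abundance in early and late cultures before calling a shift metabolic.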